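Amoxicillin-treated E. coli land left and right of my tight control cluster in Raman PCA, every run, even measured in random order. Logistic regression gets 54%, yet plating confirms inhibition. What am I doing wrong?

Probably only your choice of classifier. Under amoxicillin, some cells gain nucleic acid signal relative to protein, some lose it, and others look untreated. Logistic regression draws one straight boundary, so it can't separate both sides from the controls.

Subtract the same-day, same-strain control mean from every spectrum and train a radial-kernel support vector machine. Call each sample by majority vote, starting with about 11 cells, since averaging cancels opposite shifts.

Alternatively, score each spectrum by its Mahalanobis distance from the controls in the first few PCs, flagging those beyond the 95th percentile of held-out controls. Quadratic discriminant analysis also suits this pattern. Validate on whole held-out runs, fitting the PCA on training data only.

Then inspect the loadings and each side's mean spectrum for 783 and 1574 cm⁻¹ moving against 1443 cm⁻¹, and check images for swollen, elongated or lysed cells. If the difference is mainly baseline or overall intensity, correct and normalise, then check that the separation survives.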